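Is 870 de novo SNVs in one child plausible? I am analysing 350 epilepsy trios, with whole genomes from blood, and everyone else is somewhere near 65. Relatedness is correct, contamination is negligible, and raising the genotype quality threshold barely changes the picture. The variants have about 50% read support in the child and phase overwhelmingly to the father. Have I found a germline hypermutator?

Best answer: You cannot tell until you know where the calls lie. Count them in 1 Mb windows and plot the result. If most fall on one stretch of one chromosome, the likely explanation is that the father's blood is largely a clone missing that stretch. He passed on his normal variants, but his sample barely shows them. That yields high-quality paternal calls at 50%, so stricter filtering helps little.

To confirm it, compare both parents' heterozygous-to-homozygous ratios across the stretch with those of your other samples. Expect his to be low, with the odd read supporting the child's allele, particularly among discarded candidates. His depth may be reduced, unless the loss is copy-neutral. A non-blood sample from him should be heterozygous at those sites.

Then leave the stretch out and see whether the count is normal for the parental ages. If so, nothing points to hypermutation. Refit any cohort model without this trio, as it could hide milder outliers.

If the calls instead span the genome and significantly exceed the usual 77% paternal share, investigate signatures, his chemotherapy history and biallelic repair defects.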